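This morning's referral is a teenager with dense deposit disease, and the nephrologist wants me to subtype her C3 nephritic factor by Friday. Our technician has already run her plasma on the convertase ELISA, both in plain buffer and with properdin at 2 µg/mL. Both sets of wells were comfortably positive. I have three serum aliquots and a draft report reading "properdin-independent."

An antibody can remain ELISA-positive at 2 µg/mL properdin yet stabilize the convertase in serum only when properdin is blocked. That dose is below circulating levels, and losing half of a strong signal still leaves a positive. I'll change the draft to "undetermined" and run hemolytic stabilization time courses with and without Salp20, a properdin inhibitor, against matching normal controls. Activity in both means independent, only with Salp20 means inhibited, and only without Salp20 means dependent. Then I'll titrate properdin in the ELISA beside functionally typed references to support my call.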